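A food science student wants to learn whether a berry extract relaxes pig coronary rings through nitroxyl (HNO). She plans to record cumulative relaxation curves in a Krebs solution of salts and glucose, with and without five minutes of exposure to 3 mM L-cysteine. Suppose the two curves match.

**Has she excluded HNO?**

No, the result is inconclusive. Without a chelator, this treatment misses the HNO donor Angeli's salt in healthy rat mesenteric arteries, though it works in diabetic ones. EDTA restores inhibition in the healthy vessels.

**What would count as inhibition?**

Either a rightward shift or a lower plateau would, supporting HNO without proving it.

**What should she do next?**

She should repeat with EDTA, adjusting from about 26 µM. Because the rescue isn't established in pig coronaries, she should also run full Angeli's salt curves with and without cysteine under identical conditions, and require inhibition there before trusting a negative.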